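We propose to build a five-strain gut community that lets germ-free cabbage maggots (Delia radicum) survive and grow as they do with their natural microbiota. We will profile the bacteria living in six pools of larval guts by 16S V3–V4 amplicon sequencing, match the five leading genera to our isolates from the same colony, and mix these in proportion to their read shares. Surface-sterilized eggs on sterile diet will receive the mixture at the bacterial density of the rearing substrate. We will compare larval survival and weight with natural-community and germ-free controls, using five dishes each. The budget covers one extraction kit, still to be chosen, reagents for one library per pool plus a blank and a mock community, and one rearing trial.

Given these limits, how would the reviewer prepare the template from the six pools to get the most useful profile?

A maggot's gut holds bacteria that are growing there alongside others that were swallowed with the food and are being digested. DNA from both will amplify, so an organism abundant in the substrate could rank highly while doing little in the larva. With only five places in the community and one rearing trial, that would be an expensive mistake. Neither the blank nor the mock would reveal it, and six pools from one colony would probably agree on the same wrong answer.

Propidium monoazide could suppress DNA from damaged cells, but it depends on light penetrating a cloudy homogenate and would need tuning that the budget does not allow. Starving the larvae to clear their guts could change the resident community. That leaves reverse-transcribed RNA, but would its read shares measure what the recipe needs? The strains will be mixed by cell number, and ribosomes per cell vary with taxon and growth state far more than gene copies do. A ribosome-rich genus could therefore be heavily oversupplied. On sterile diet, with no established community to restrain it, that excess might persist and harm the larvae, and there is no second trial. Dead cells seem the smaller risk, particularly as every chosen genus must match a live isolate from the colony.

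I would extract total DNA from all six pools with a bead-beating soil kit and set the proportions from mean read shares, rescaled across the five chosen genera. Labs' results are mixed on how RNA and DNA profiles differ, so this is a default to check in the rearing trial. Survival and weight close to the natural-community control would support the recipe. Survival below the germ-free control would indicate harm, and I would question the leading strain's share before replacing any member.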